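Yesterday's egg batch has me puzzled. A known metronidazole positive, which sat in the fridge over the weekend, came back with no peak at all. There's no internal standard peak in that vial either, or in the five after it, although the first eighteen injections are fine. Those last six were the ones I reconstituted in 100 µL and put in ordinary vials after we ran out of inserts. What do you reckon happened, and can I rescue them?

Most likely the needle never reached the liquid. In an ordinary 2 mL vial, 100 µL is only a millimetre or so deep, so those six probably injected air. The weekend in the fridge wouldn't explain the internal standard vanishing from all six.

They should be recoverable. Keep them capped, cold and dark, and borrow some inserts or tapered vials. Vortex, transfer the extracts and flick out any bubble at the tip. If any have dried through the pierced septum, redissolve them in 100 µL of the same solvent. Without inserts, you could dilute to about 500 µL, provided you can afford five times less signal. I wouldn't lower the needle without checking the clearance.

Purge the injector, then inject a standard from a well-filled vial, followed by the transferred positive. If both look right, run the other five with a blank and bracketing QCs. If the standard fails too, something went wrong with the instrument after injection eighteen, so check the pressure trace, needle and spray. If only the extract fails, re-extract from retained egg.

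Treat yesterday's six results as invalid rather than negative. The first eighteen can stand if their QCs meet your rules, though you may need to rerun some if the closing QC was among the six.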